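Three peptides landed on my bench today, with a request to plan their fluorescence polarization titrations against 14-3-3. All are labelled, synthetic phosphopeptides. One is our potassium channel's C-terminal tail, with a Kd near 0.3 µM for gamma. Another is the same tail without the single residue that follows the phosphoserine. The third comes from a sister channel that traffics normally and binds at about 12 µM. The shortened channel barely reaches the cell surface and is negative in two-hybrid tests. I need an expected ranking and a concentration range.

A synthetic phosphopeptide arrives with its phosphate attached, whereas a channel in a cell must acquire one and keep it. Losing the last residue can hamper the kinase as well as 14-3-3, so two moderate defects could explain those negatives. Predicting no binding would blame affinity for both.

I will therefore multiply the parent's Kd by roughly 3 to 25, giving about 1 to 8 µM. My expected order is parent tightest, deletion next and sister channel weakest, even though the sister works in cells. That multiplier rests on very few tails, so the titration has to settle it.

I will use 10 nM peptide and gamma from 1 nM to 100 µM, and order unphosphorylated controls. After fitting signal = baseline + amplitude × P/(Kd + P), where P is the protein concentration, I will add points around the Kd.

Phosphorylation needs its own measurement. I will compare parent and deletion in a short kinase reaction, then run cell extracts on phosphate-affinity gels beside phosphatase-treated and serine-to-alanine controls.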